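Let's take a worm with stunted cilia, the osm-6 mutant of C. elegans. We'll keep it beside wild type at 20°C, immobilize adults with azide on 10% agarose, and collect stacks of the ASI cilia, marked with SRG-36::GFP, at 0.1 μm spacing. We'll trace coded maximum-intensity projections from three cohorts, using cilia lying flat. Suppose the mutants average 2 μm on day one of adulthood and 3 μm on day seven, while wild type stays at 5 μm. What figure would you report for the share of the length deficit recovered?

Your deficit is 3 μm on day one and 2 μm on day seven, so the question is whether anything besides growth could add that micrometre to the older mutants.

You are measuring the extent of a tagged receptor, and its trafficking could change with age. The steady wild type doesn't fully cancel this, because osm-6 animals have defective intraflagellar transport and might handle the receptor differently. To explain the result, though, the young mutant cilium would have to be 3 μm long with a third of it consistently invisible, or the older one would need a micrometre of labelled dendrite counted as cilium. A membrane receptor can spread over a few micrometres by diffusion in roughly seconds to minutes, so altered delivery should mostly change brightness, with much less effect on the traced endpoint. Receptor can collect around the base in transport mutants, but that swelling is generally distinguishable from the narrow shaft. With a consistent starting landmark, a labelling error of a full micrometre is unlikely.

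You might also worry that optical errors affect short and long cilia unequally. Blur adds perhaps a couple of tenths of a micrometre, but a common offset drops out of both differences in your calculation. Projection shortens tilted cilia, yet making 3 μm look like 2 μm takes a tilt of about 48 degrees. You are using flat cilia, and even a residual 15 degrees costs only about 3%.

I would report that about one third, or 33%, of the length deficit was recovered, calculated as (3 − 2)/(5 − 2). The mutant cilia go from 40% to 60% of wild-type length and remain 2 μm short on day seven.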